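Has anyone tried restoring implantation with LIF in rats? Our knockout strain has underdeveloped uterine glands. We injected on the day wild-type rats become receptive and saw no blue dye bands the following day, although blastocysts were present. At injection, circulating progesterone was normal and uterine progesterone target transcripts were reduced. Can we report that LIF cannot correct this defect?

Not yet. LIF needs a primed uterus, and one that responds weakly to progesterone may get there after your injection has worn off. Follow progesterone targets and an estrogen target from the normal receptive day through the next day or two. Give LIF when knockouts most resemble receptive wild types, then count bands a day later against vehicle-treated knockouts collected simultaneously. The evidence for this comes from a single mouse line, so establish the lag and dose in rats yourself. If the targets stay low throughout, later dosing probably won't help.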